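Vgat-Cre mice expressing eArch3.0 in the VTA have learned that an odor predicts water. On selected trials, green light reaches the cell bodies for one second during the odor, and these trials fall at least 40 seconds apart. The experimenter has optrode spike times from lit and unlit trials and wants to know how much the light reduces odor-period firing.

A neuron firing at rate r produces, on average, r × T spikes in a window of length T. If light leaves a fraction f of that firing, the expected count becomes f × r × T. Dividing lit by unlit counts cancels r and T, leaving f.

One ratio misleads when f drifts during prolonged illumination. In VTA GABA cell bodies, eArch3.0 inhibition can weaken within a minute of continuous light, which favors eNpHR3.0 for sessions lasting minutes. Here each exposure lasts one second and is followed by a long dark interval. There is no prolonged pumping, so Arch and the ordinary ratio are appropriate.

For each unit, calculate remaining activity as 100 × mean lit count / mean unlit count, using the same odor window. Subtract this from 100 to obtain the percentage reduction. Call a unit responsive if its decrease exceeds 95% of the differences obtained by shuffling trial labels.

Opsin performance is mixed across labs, so inspect your own rasters to confirm that the pulses work, then report the reductions as planned.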